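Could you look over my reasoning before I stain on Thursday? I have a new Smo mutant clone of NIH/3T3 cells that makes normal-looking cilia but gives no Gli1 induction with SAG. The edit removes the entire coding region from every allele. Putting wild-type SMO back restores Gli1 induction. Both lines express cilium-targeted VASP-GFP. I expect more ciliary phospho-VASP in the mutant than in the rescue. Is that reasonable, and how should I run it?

Yes, expect the higher signal in your mutant. Loss of Gli1 induction misleads when cells make an altered SMO that still suppresses ciliary PKA, as W622A/R632A/R633A can. Your deletion leaves no SMO protein to do that, so the straightforward comparison is appropriate.

Give both lines 100 nM SAG for 24 hours, alongside vehicle wells, and finish with 15 minutes of forskolin. Try 100 nM first, aiming for a mid-range response that disappears with H89. Then fix and stain.

Draw ciliary masks on summed GFP stacks and widen them by around ten pixels to obtain a background ring. Take the ring mean away from the ciliary mean for each channel, then divide phospho-VASP by GFP. Compare averages from independent experiments.

A higher ratio in the SAG-treated deletion clone can be read simply as loss of SMO-dependent suppression within cilia. Labs have had mixed results with this assay, so use the vehicle wells to check that SAG really lowers the ratio in your rescue.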